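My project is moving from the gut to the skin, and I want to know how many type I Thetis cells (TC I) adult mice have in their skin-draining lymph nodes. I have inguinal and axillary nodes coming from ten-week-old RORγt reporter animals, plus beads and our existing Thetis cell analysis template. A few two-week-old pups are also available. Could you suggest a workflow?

A quick run through a standard template could make TC I look scarcer than they are. Such templates require RORγt, which this subset barely expresses. In mesenteric nodes of two-week-old pups, that drops roughly half, and RORγt fate mapping fails to retrieve most of those dropped.

Build a new hierarchy from viable CD45+ single cells. Dump TCRβ, TCRγδ, CD19, B220, NK1.1, CD88, Ly6C and Siglec-F-high events. Then retain everything that is CXCR6−, MHCII-high and NCAM1+, whether or not the reporter is detectable. Place the NCAM1 cutoff with a fluorescence-minus-one stain. To obtain absolute numbers, scale the events by the ratio of added to acquired beads and divide by the proportion of tissue stained.

The shortfall in adult skin-draining nodes is not established, so treat these counts as provisional and borrow no correction factor. Run pup mesenteric nodes alongside as a reference. Then check the adult reporter-negative cells: AIRE staining is supportive, although TC III also express it, and sorting followed by sequencing is stronger. Once their identity is confirmed, report each mouse's total with its reporter split.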